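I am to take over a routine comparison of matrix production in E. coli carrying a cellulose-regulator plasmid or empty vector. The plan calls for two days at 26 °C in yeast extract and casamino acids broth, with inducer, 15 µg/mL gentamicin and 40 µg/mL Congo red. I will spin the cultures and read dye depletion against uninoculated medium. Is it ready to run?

The calculation assigns one bulk change to one recipient. If there is another taker, the intended one gets too much credit, especially when its real share is small. I remember this from dye-labelled virus-like particles, where stray cell vesicles in the preparation can hold nearly all the signal attributed to the particles.

My other taker could be gentamicin, which can precipitate Congo red in LB. That dye would join the cell pellet and count as matrix, making a weak producer look respectable. The uninoculated tube might lose a different amount, so I can't trust it to cancel the error. With another broth and a lower dose than the 50 µg/mL used for Pseudomonas, this is only a suspicion. I'll incubate and spin cell-free dye broth with and without gentamicin. A red pellet or lower absorbance at 490 nm with the drug would confirm interference.

Meanwhile, I'm revising the plan, since depletion cannot distinguish precipitated dye from bound dye. Two days allows plasmid loss, so I'll compare endpoint counts on selective and plain plates. Gentamicin stays in the overnights, the cells get pelleted and resuspended without it, and every dye-containing culture and control goes without.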